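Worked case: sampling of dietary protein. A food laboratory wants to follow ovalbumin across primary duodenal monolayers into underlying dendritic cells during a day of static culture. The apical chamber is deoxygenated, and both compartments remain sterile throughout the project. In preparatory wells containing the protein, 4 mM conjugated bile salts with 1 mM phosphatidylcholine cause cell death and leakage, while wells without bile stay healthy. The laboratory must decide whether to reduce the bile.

The bile should be reduced. Injury in sterile wells is a poor guide when the eventual hypoxic culture will also contain live commensals, because bile and bacteria can be harmless together despite being destructive separately. This project includes no bacteria. The injured wells reproduce the intended experiment, and a conventional tolerance series is appropriate.

Prepare 0, 0.5, 1, 2 and 4 mM bile salts, holding the ratio to phosphatidylcholine at 4:1. Retain the protein, dendritic cells and apical hypoxia. The oxygen condition matters particularly, since a dose tolerated in air may be lethal without it.

After 24 hours, perform live/dead staining and measure Lucifer Yellow passage. Calculate permeability as basal volume × basal concentration / (area × time × apical concentration). Select the highest dose that matches the bile-free wells on both measures, within replicate variation, and report that it lies below the fasted level of about 4 mM. Lowering bile carries no risk of commensal overgrowth here. Confirm the selection for each donor.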